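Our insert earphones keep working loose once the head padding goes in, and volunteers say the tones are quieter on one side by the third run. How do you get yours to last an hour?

The usual cure is to seat the tips deeply and keep the padding off the earpieces and tubing. Pads pressing on them lever the tips out as the head settles, or gradually pinch a tube shut.

I would set up each volunteer this way:

- Use fresh foam tips, sized for each ear separately. Small ones slip, while oversized ones never go in far enough.
- Roll the foam tightly, pull the ear up and back, and insert until nearly all the foam is in the canal. Hold it for 20 to 30 seconds while it expands.
- Secure the earpiece with paper medical tape, leave a little slack, and tape the tube again below the ear. Wipe oily skin with alcohol first so that it sticks.
- Use pads with a hollow for the ear, or put the firm padding at the temples. Inflatable pads are handy because they go in flat without dragging anything.
- Run the tubes towards the feet in gentle curves, clear of the coil joint, with enough slack for the full table travel.

Once the volunteer is at isocentre, play tones alternately left and right and ask whether they match. Repeat this between runs and note any imbalance, since it can affect your auditory responses. If the scanner also sounds louder on the quiet side, the seal has gone, so reseat the tip before continuing because it is also their hearing protection. If only the tones are quieter, look for a pinched tube or wax in the tip.

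If it is the same side in everyone, swap the left and right earphones for a session. A fault that follows the earphone points to its tubing, driver or audio channel.

For ears that won't hold a tip, try mouldable silicone putty over the seated earpiece, keeping the sound bore clear, or slim MR-compatible headphones with adequate attenuation if your coil has room. Have volunteers answer by button between runs, too, because talking works tips loose.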